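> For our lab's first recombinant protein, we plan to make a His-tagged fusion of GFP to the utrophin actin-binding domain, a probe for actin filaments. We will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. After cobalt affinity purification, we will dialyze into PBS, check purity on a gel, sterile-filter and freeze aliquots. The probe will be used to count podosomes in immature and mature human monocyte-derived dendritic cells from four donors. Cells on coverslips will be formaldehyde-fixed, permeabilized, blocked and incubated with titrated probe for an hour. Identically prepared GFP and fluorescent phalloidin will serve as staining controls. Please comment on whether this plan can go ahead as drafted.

A bacterial protein going onto dendritic cells makes me think first of accidental maturation. ClearColi deals with TLR4, but it still makes lipoproteins and other ligands that these cells can sense, and I know that maturation dissolves podosomes. That could erase the very difference being measured. However, it requires a living cell, and these are fixed and permeabilized before they meet the probe. Contaminants cannot mature them, so neither endotoxin testing nor further cleanup would protect anything. The strain is unnecessary for this purpose, but it should make the protein perfectly well.

The same timing disposes of my next worry, that the utrophin domain can stabilize or rearrange actin at high concentrations. A crosslinked cytoskeleton has no turnover to disturb.

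Does fixation create its own problem, though? This probe is best known from live imaging, where its binding site is native and accessible. Formaldehyde could modify that site, and a fusion protein is much bulkier than phalloidin. Here I am relying on knowledge of the reagent: the utrophin domain does stain formaldehyde-fixed filaments. Podosome cores are also rich in actin, and counting them requires only distinguishable spots, so somewhat uneven labeling should matter little. If the probe missed them, the phalloidin control would reveal it.

I also wonder about false spots, since aggregates from a thawed aliquot could resemble podosomes, and mature cells might have different background staining. Identically prepared GFP reports stickiness from the fluorophore and tag. It would not reveal aggregation peculiar to the fusion, but that would produce a pattern unlike the phalloidin staining. Blocking, titration and the gel cover ordinary background and degradation.

Finally, each donor can supply both immature and mature cells, so the comparison is paired. Four donors is modest, but reasonable for the large loss of podosomes I would expect on maturation.

None of these concerns survives as a reason to change anything. I am confident that the purification suits a fixed-cell stain and that the existing controls would expose its plausible failures. The plan can go ahead as drafted.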